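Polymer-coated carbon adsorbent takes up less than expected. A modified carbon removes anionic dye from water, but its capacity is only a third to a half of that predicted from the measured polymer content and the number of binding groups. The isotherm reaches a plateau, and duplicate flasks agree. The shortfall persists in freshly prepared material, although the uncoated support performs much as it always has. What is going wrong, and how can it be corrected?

Most likely the prediction counts binding groups that the dye cannot use. Assuming the polymer is a polyamine, only protonated groups bind strongly, and neighbouring charges suppress protonation, so half or fewer may be charged near neutral pH. Others are paired with acid groups on the carbon or buried where a bulky dye cannot reach. A reproducible plateau at a third to a half of theoretical is therefore quite plausible for sound material.

Check the arithmetic first, because a dye with two or three sulfonates can occupy two or three sites, which alone could explain the gap. Correct for dye purity too, and do not simply add on the bare support's capacity, since the coating blocks some of its pores.

Less polymer may also be attached than you think. TGA can count water and the support's oxygen groups as polymer. In air or oxygen, polyamine-coated oxidised nanotubes may also burn along with their coating, which a bare blank cannot correct and which could inflate the figure enough to explain your gap. Whether other carbons do this is uncertain. If your figure came from such a run, get CHN analysis of the washed, dried material, bare support and neat polymer. Redo the prediction from their nitrogen percentages, using polymer wt% = 100 × (N_coated − N_support)/(N_polymer − N_support).

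Then measure uptake at pH 3, 5 and 7, using enough dye to saturate, with bare carbon controls and standards at matching pH. Record the final pH, as amines push it upwards. If capacity climbs in acid, protonation is the limit. Pretreat with dilute hydrochloric acid, rinse, and run at pH 3 to 4, or use a quaternised polymer if you must treat neutral water. Chitosan needs crosslinking before acid exposure.

If pH makes little difference, suspect poor access. Compare 24 and 72 hour contact times, and try a small, singly charged anion such as nitrate. Continued dye uptake, or much higher nitrate uptake per charge, points to buried sites. A thinner coating, less crosslinking or a more mesoporous carbon should help.

Loose polymer can also leach out and hold dye in solution. Compare nitrogen content before and after a thorough wash under your test conditions, and graft or crosslink the coating if it falls.

If none of this raises uptake, design around the measured plateau and increase the adsorbent dose.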